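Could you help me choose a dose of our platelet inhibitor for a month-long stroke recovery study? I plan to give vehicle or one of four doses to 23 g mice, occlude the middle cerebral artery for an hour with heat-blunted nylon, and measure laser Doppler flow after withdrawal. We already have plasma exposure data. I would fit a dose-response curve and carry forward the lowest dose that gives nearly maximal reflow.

Change the filament first. With plain nylon, flow can rebound to around 80% untreated, flattening your curve and making a weak dose look sufficient. Repeatedly dip the blunted, disinfected tip in 1 mg/ml fibrillar collagen and air-dry it, depositing about 5 µg, as judged by batch weighing. Collagen activates platelets and should hold reflow near a third of baseline, giving the doses room to separate. Support for this is limited, so verify a lasting deficit against diameter-matched bare filaments in vehicle mice. Then run your dose series with coated ones.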